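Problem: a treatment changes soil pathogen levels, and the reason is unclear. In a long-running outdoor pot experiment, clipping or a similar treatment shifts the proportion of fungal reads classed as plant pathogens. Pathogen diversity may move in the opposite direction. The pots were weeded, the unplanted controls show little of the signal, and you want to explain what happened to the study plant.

Possible cause: One abundant fungus may be responding on a different host. Moss stays after weeding, and its parasites also count as plant pathogens. Unplanted controls cannot exclude this, as they differ in shade, moisture and inhabitants. Suppressing that one fungus also makes the guild more even, which can raise diversity.

Diagnosis: For every variant, compute its change in mean relative abundance as a fraction of the guild's change. Check the identity and host range of the largest contributors in the literature. Search your records for moss, liverworts and weeds.

Remedy: Drop the dominant variant and fit the abundance and diversity models again. Do likewise for all specialists on other hosts, and present effect sizes before and after. If nothing remains and the variant's host is another plant, make no claim about pressure on yours. If known pathogens of your plant respond, whether one or many, go on to test defences or tissue supply.

Confirmation: Support for moss as the source is slender. Check that the variant follows moss cover, and look for it in each plant separately.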